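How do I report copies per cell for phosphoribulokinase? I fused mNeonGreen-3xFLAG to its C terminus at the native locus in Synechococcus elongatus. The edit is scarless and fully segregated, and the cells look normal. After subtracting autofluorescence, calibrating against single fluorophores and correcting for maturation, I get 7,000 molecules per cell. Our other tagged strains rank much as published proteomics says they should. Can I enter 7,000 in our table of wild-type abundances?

I would enter about 14,000 and label it provisional. You counted the protein in the tagged strain, and with this organism and tag you should expect only about half the wild-type amount. Native regulatory sequences do not prevent the loss, and core metabolic enzymes are not exempt.

Your calibration cannot recover molecules that are really missing. Nor does the ranking help, because halving every protein leaves the correlation unchanged. Here is the full procedure.

1. Count in fully segregated, markerless cells, as you did. A retained selection cassette tends to make strains brighter.

2. Calculate wild-type copies = tagged copies / r, where r is the ratio of tagged to wild-type abundance. Without a measurement, use 0.5, so 7,000 / 0.5 = 14,000.

3. If accuracy matters, measure r. Grow both strains under matched conditions, with about four replicates each, and compare whole-cell lysates by mass spectrometry using native peptides they share. Apply one factor to your whole collection only if several unrelated proteins give similar ratios.

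4. Normalize to the bulk proteome and inspect binding partners. An untagged partner can fall along with the fusion, so it makes a poor loading control, and normal stoichiometry does not establish normal abundance.

5. Compare your corrected count with independent absolute measurements from similarly grown untagged cells, looking at the ratio between them. Run a western blot for free fluorophore, which would inflate the count.

The evidence for the default is thin, and the cause of the loss is unsettled. Your protein could lose more than half, or nothing. Do not use the default for Sec-exported proteins or for fusions that mislocalize, change cell shape or fail to segregate, and measure r afresh if you change organism, tag or terminus. Your broad rankings can stay as they are.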